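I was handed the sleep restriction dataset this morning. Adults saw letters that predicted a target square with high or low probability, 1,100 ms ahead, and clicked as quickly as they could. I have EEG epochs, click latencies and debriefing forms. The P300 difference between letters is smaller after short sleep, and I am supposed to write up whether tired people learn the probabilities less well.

What else would shrink that difference? Tired people might know the letters but prepare less often. If the P300 enhancement comes only with preparation, I would be mistaking fewer prepared trials for poorer learning.

I need two contrasts on hits, using parieto-occipital amplitude at 300–600 ms, split by sleep group, awareness and task phase.

To fix behaviour, I'll pair each low-probability trial with the same person's nearest unused high-probability trial of similar latency, trying limits of 5, 10 and 15 ms, and average high minus low. I must look at residual latency gaps and who contributes, since people ignoring the letters will match most easily.

To fix the cue, I'll pair each person's fastest and slowest thirds of high-probability trials and average fast minus slow. Both contrasts get participant-level bootstrap intervals.

If the first collapses and the second mirrors the raw difference, I'll write about cue use and take knowledge from the debriefing. If the first holds throughout, there is sensitivity beyond speed. The literature is inconsistent, so I won't assume either outcome before checking.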